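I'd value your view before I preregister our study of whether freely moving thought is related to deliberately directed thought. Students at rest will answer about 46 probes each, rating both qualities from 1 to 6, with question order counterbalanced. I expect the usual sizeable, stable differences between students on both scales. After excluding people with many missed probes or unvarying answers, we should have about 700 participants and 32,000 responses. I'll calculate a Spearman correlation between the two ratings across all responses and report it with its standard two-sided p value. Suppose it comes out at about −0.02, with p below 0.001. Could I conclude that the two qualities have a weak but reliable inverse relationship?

The standard test treats 32,000 responses as independent, giving a standard error of about 0.0056. A correlation of −0.02 then lies about 3.6 standard errors from zero, which explains the small p value. However, the responses come from only 700 people, and each person's stable tendencies are counted about 46 times.

The size of that error depends on clustering in both ratings. Roughly, the variance is inflated by 1 plus 45 times the product of the two intraclass correlations. If stable differences account for 30% of each scale's variance, the factor is about five, the standard error becomes about 0.013, and p is around 0.1. Intraclass correlations of only about 0.23 would already remove significance at 0.05. Sizeable stable differences are expected here, so the problem is large enough to change the conclusion, and similarity between successive probes could add to it.

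The pooled coefficient also mixes two questions: whether a person's thought is less free at moments when it is more directed, and whether habitually more directed people are less free on average. These relationships can differ in size and sign. A clear negative association within people could be almost cancelled by a positive one between them, perhaps because some students favour high ratings on both scales. Thus −0.02 would not even establish that the momentary relationship is weak. Counterbalancing and the exclusions address neither problem.

The proposed conclusion would therefore not be justified, and the pooled result would probably be compatible with zero once clustering is allowed for. The preregistration should instead specify a correlation for each student, with the mean tested across students, or a multilevel model with person-centred predictors and random slopes. The correlation between the 700 pairs of personal means should be reported separately. If the pooled coefficient is retained, its interval should come from bootstrapping whole participants.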